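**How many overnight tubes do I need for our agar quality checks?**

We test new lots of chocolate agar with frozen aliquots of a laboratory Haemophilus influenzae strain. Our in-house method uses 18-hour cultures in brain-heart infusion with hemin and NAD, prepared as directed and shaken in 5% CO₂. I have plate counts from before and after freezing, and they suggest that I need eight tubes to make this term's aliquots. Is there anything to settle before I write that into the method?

Settle the broth's starting pH first, because your tube number depends on how many cells are alive at harvest. As supplied, the medium is near pH 7.4, and this organism makes it more acidic while growing. It also grows well from pH 9.0, which can give about four times the live count at 18 hours. Nudging the pH up a few tenths leaves most of that range unexplored.

For 100 ml, autoclave 3.7 g of powder in 90 ml of water. Cool it, titrate to pH 9.0 with 1 M NaOH, make up the volume and pass it through a 0.22 µm filter. Add hemin (10 µg/ml) and NAD (2 µg/ml) immediately before inoculation.

Little is known about other strain backgrounds, so run yours at pH 7.5, 8.5 and 9.0, with matched inocula, on three days. Plate at 18 hours and again after thawing, since better freezing survival is not guaranteed.

For the best condition, tubes needed = total CFU required ÷ (harvest CFU/ml × ml per tube × fraction surviving freezing), rounded up.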